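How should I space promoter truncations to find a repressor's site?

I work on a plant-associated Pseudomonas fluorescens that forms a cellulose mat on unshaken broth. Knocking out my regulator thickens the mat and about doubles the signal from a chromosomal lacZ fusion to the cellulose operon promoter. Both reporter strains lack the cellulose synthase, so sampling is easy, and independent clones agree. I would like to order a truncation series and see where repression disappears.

Before ordering anything, measure that repression in strains that still make cellulose. Removing a polysaccharide gene can create an apparent regulatory effect even when mutant and control both lack it. Independent clones would repeat that effect faithfully, and you could spend months mapping something that barely operates in a real mat.

Put your fusion into the true wild type and the regulator knockout. Grow them beside your current pair under your mat conditions, without shaking. Homogenise each whole culture and take both the OD600 and the assay sample from that suspension. Normalise to protein as well if lumps remain.

Your effect size is knockout divided by wild type in the cellulose producers, with its confidence interval and absolute difference. Separately, test for genetic interaction by fitting log activity to regulator, synthase and their interaction.

If repression survives, map it, using synthase-negative strains only if both ratios agree closely. If it vanishes, look at other matrix outputs. This problem is known from one promoter in another species, so yours could go either way.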